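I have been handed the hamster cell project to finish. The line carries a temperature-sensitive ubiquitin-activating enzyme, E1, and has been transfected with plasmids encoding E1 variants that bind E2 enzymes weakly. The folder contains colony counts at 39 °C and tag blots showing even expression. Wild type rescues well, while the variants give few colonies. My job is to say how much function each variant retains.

These counts could understate function, even at 39 °C with matched expression: leftover host E1 might hold E2s and outcompete weak binders. I need to deplete the endogenous protein, confirm that with a blot distinguishing the two forms, and recount colonies using the same constructs and temperature. Recovery specific to weak binders would suggest competition, while lasting defects are intrinsic. I'll retest good rescuers too, since resident copies can mask defects in proteins that self-associate. Findings elsewhere are mixed, so only my own comparison will settle this.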